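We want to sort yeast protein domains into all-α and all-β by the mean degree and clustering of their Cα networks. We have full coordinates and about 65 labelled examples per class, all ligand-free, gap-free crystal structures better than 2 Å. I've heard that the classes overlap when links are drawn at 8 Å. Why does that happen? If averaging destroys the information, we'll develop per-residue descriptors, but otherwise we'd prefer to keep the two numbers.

The cutoff is known to cause the overlap, and you can see where it enters by following the calculation.

Crystallography supplies coordinates, and hence Cα distances. Choosing a cutoff r turns every distance below r into a link, chain neighbours included. With N residues and E links, mean degree is k = 2E/N. A residue with d neighbours has d(d−1)/2 possible links among them. If t exist, its clustering is 2t/[d(d−1)], and the residue average is C. Both numbers therefore depend on r as well as on the fold.

With the averaging unchanged, the classes overlap at 7.0–8.5 Å and separate near 5.5 Å. By 5.0 Å, triangles have nearly vanished and clear separation is lost. Longer cutoffs may dilute distinctive local contacts with general packing, but that geometric explanation is only a possibility.

Your choice doesn't depend on it, since the averages do retain class information. Keep them. Fit logistic regressions on k and C at 5.0, 5.25, 5.5, 5.75, 6.0, 7.0 and 8.5 Å, scoring held-out families. Adopt the best cutoff if nearby values also score well, and otherwise test the more tolerant network of chemically interacting residues.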